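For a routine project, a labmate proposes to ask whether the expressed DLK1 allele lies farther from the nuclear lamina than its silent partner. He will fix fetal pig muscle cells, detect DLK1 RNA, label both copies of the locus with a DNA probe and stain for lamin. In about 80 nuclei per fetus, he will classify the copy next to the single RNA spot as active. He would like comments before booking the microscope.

Most people would start by letting the RNA spot pick out the active copy, and here that is the right choice. The approach misleads when the signal lies away from its gene. H19 behaves that way in fetal pig muscle, where about three quarters of single spots are distant from both loci, and an unfamiliar transcript or tissue would call for a validation run. His transcript is DLK1, whose spots remain close to the locus in this very tissue, so he needs neither a replacement tag nor a separate pilot.

The remaining work is ordinary image analysis. He should register the channels, reconstruct the lamina in three dimensions and keep nuclei in which both DNA signals can be resolved. For each copy, he should record the shortest distance from the centre of the DNA signal to the lamina. Subtracting the silent copy's distance from the active copy's gives a paired difference for each nucleus, which he can summarize for each fetus.

I recommend that he book the microscope and proceed as proposed.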